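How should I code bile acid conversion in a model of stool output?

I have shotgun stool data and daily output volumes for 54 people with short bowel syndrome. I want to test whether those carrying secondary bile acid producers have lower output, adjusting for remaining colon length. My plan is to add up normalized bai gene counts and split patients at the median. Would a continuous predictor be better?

Best answer: Five of the eight bai genes can be detected together in short bowel stool that contains hardly any secondary bile acids. They are baiA, baiB, baiCD, baiF and baiH, and the likely source is related enzymes in other bacteria. Your sum could largely measure those bacteria, however you code it. That could hide a real association or create a misleading one, and requiring the five to agree would not help.

Build the predictor around baiE before fitting anything.

First, assemble references for all eight proteins, drawing on Clostridium scindens, Dorea sp. AM58-8, Eubacterium sp. c-25 and the uncultured Oscillospiraceae CAG:103 and UBA11811. Include homologs as decoys. A narrow database puts real carriers in your comparison group, and compensating with permissive matching lets in baiE-like genes from outside complete operons.

Second, align with starting limits of 80% identity over 30 residues. Accept a gene on two independent fragments, and look through the patient-by-gene matrix for genes that persist without their neighbors.

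Third, code patients as carriers if they have baiE and either baiG or baiI, verifying that the widespread five also appear. Code those with none of these three markers as noncarriers. Label everyone else uncertain and examine their alignments. A missing baiG or baiI does not rule out production, so baiE determines the binary coding.

Fourth, assess depth. Expected fragments are about read pairs × carrier abundance × gene length / genome length. Seven million pairs yield just one fragment of a 500 bp gene from a 3.5 Mb genome at 0.1% abundance.

Now fit your model with and without the uncertain patients and shallow negatives. The classification has little validation behind it, so assay some stools if you can. Carriers should have substantial deoxycholic and lithocholic acids, and noncarriers mostly primary bile acids.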